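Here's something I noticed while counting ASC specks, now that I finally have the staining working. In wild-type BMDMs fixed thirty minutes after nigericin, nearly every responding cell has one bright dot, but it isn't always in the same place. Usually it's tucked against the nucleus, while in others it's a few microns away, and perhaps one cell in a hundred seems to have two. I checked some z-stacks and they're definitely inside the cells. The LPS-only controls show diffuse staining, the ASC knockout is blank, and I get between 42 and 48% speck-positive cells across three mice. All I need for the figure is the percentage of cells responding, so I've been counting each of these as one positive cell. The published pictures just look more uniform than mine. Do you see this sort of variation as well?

That variation is normal, and you're counting correctly. ASC specks usually form near the nucleus, but a few microns of separation is unremarkable in a spread macrophage, and an occasional cell has two. Published panels tend to show a few tidy examples. Diffuse staining with LPS alone, a blank knockout and 42 to 48% across three mice all say that the assay is working well.

Keep scoring any cell with at least one speck as one positive, and divide by the total number of cells, counted by their nuclei. A few hundred cells per condition per mouse, from five or so fields, is plenty. Choose the fields in the nuclear channel so that bright specks don't draw your eye, and use the same threshold throughout, ideally blinded. A maximum projection of a short z-stack catches specks above or below the nuclear plane.

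For the figure, plot each mouse as one point with the mean, alongside the LPS-only control, and label the axis "ASC speck-positive cells (%)". A line in the methods saying that cells with one or more specks were scored as positive covers the doubles. Pick a representative field, variation included, and go ahead with the numbers you have.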